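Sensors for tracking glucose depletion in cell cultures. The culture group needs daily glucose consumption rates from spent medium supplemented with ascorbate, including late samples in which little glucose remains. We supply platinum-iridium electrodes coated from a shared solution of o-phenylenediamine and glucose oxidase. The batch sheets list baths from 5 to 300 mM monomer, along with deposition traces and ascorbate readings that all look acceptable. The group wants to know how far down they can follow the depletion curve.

A film can exclude ascorbate almost completely while containing almost no active enzyme. Loading can fall steeply with monomer concentration, even though dilution raises the enzyme-to-monomer ratio, so these batches may have very different working ranges.

1. Make reference electrodes with 300 mM monomer, depositing at +0.7 V versus saturated calomel for 15 minutes. This choice matters most, because a bath near 10 mM can leave only a few percent of the sensitivity. Measure bare ascorbate currents beforehand for step 6.
2. Conserve supplies by using 1 mg/mL enzyme, which should perform about as well as 5 mg/mL at this monomer level. Dilute monomer only gradually and against the references, because the minimum adequate concentration is unknown.
3. Try distilled water without added electrolyte, since it can reduce relative interference. Expect sealing to take minutes.
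4. Calibrate several electrodes per recipe toward saturation, fitting current density to J = Jmax/(1 + KM/[glucose]). Jmax/KM estimates sensitivity. Low Jmax suggests enzyme shortage, and high KM suggests poor access. Results vary between labs, so this is also our check that concentrated monomer helps here.
5. Divide the glucose slope by that electrode's hydrogen peroxide slope, looking for about 2%. This distinguishes weak enzyme activity from weak detection.
6. Divide coated by bare current at 1 mM ascorbate to confirm a permeability of 0.1–0.3%. Repeat at lower levels, because the response is nonlinear. Do not rank films by their deposition traces, whose decay rate does not predict blocking.
7. Select the recipe with the lowest ascorbate-to-glucose current ratio at late-culture concentrations, where interference matters most.
8. Set the reporting limit at the lowest glucose level where both that ratio and the noise meet the group's tolerance. Calculate rates only above it, since residual ascorbate current can masquerade as unconsumed glucose. Recalibrate daily, because long-term stability has not been established.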